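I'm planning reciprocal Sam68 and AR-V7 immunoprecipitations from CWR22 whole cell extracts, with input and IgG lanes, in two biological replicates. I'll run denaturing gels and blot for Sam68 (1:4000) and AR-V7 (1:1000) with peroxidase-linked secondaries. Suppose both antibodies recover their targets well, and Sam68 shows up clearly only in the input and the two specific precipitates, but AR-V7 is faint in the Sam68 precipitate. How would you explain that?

Reciprocal immunoprecipitation gives its tidiest results with stable complexes whose partners are similarly abundant and mostly bound to each other. Your proteins are unlikely to fit that description. Sam68 is abundant and has many partners, while AR-V7 is a transcription factor whose contacts are often transient. Only a small share of each need be in the complex, and the two blotting antibodies can report that same amount with very different intensities.

Could they simply be sticking to the beads or antibody? Sticking strong enough to explain your clear Sam68 band should also show in the IgG lane, and it doesn't. That makes it unlikely, provided the faint AR-V7 band also exceeds its IgG control at the same exposure.

The method also cannot tell direct contact from bridging. Since these proteins bind nucleic acids, RNA or DNA could link them, which limits the claim without undoing the co-precipitation.

I would read this as a real association involving a minority of the AR-V7, with washing losses and antibody sensitivity probably contributing to the faint band. Unequal reciprocal signals are ordinary. Compare each band with its own input, and add a nuclease-treated sample if you want to say the association is independent of nucleic acid.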